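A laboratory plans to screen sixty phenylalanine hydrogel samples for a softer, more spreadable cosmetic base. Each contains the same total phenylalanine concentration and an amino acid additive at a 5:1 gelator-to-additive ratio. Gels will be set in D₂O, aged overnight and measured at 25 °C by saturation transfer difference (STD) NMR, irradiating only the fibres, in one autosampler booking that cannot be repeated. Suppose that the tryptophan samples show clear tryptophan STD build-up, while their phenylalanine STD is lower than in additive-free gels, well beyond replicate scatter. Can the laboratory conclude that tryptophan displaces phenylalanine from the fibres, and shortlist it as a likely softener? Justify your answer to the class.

Let's start with what we measure. Fibres are too immobile to give sharp NMR lines, so we observe dissolved molecules that have picked up saturation while visiting them. Since only the fibres are irradiated, tryptophan's build-up is good evidence that it contacts them and exchanges back into solution. Solvent, ageing and temperature are matched, and the phenylalanine decrease exceeds replicate scatter, so we can accept that as real too.

Now we write fractional STD as the difference signal divided by the reference signal. That reference comes from dissolved phenylalanine, whereas the laboratory has fixed only total phenylalanine. If tryptophan hinders assembly, we get fewer fibres and a larger dissolved pool. The denominator grows while the source of saturation shrinks, and STD falls without any competition for surface sites. If tryptophan instead bundles the fibres or slows exchange, STD can fall with no phenylalanine released at all. Tryptophan could show clear build-up in either case.

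Can we separate these possibilities? A fully relaxed proton spectrum against a concentration reference gives dissolved phenylalanine, and subtraction from the total estimates the amount in fibres. That would reveal a loss of network material, although it would not by itself prove competition. Because the booking cannot be repeated, these spectra must be in the queue from the start.

We also need to connect the result to softness. Stiffness and spreading depend on fibre thickness, junctions and connectivity, none of which STD measures directly. Fewer fibres might soften the gel, while bundling might stiffen it.

We can therefore conclude that tryptophan interacts with the fibres, but calling it a displacer or likely softener carries a substantial risk of selecting the wrong additive. We should add the quantitative spectrum for each sample to the booking, and shortlist tryptophan only if a mechanical comparison with the additive-free gel supports it.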